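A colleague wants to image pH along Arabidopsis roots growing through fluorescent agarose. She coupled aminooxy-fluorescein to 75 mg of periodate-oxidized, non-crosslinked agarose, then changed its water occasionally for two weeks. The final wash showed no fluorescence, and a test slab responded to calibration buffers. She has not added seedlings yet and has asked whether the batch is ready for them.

Reprecipitate the batch from DMSO with acetone, soak it in acetone overnight and confirm that the dye is immobile before planting. After two weeks in water, something like half the fluorescence may still come from unreacted dye. It escapes too slowly for a wash to be a reliable test, and it responds to calibration buffers too. Around a root, it could redistribute or enter tissue and distort the map.

She should save a sliver as a positive control, then process the rest in dim light with solvent-resistant filters.

1. Drain the gel and rinse it with 50 mL water, 75 mL acetone and 2.5 mL DMSO.
2. Give it about 90 minutes in 10 mL DMSO, until nothing remains undissolved. This breaks up the hydrogen-bonded network and probably releases the retained dye.
3. Pour in acetone until dense solid stops appearing.
4. Collect the solid, rinse with 50 mL acetone and steep overnight in 100 mL acetone.
5. Filter, then rinse with 25 mL water followed by 50 mL acetone.
6. Air-dry for two days and keep sealed at 4 °C.

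To measure fluorescence recovery after photobleaching, she should make a 1.5% gel using boiling water and cover it with water once set. On a confocal microscope, she should take baseline images about 100 µm above the glass, then bleach a 10 µm spot and track it for about 500 seconds. She needs several spots, including one tracked for 1–2 hours.

Recovery is R(t) = [I(t) − I₀]/[Ipre − I₀], with Ipre measured before bleaching and I₀ immediately afterward. Its plateau estimates the mobile fraction. The saved sliver should recover, while the purified gel should stay bleached. Recovery, or a spot that is hard to bleach, points to free dye and another round of purification. Support for the procedure covers only two dyes and few measurements, so her own check should decide.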